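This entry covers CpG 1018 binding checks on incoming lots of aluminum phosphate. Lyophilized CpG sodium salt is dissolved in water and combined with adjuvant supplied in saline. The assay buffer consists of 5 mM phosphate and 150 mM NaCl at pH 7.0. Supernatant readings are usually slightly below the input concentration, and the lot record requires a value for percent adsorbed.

Depletion can mislead when LDAO is present. At 0.05%, it can apparently precipitate CpG without visible haze in neutral saline, including in controls, making it the first suspect when a negative adjuvant shows partial uptake. These reagents contain no detergent, so use the standard procedure.

1. Prepare replicate CpG tubes with and without adjuvant. The latter provide the reference and account for handling.
2. Mix for two hours, refrigerate overnight and centrifuge together, so that all tubes share one history.
3. Read supernatants against matched blanks to remove background. Convert to mg/mL using A260/(25.6 × path length in cm) and any dilution factor.
4. Confirm that the reference matches the input, to catch pipetting errors.
5. Record 100 × (1 − sample/reference) as percent adsorbed. Expect a low value, because aluminum phosphate and CpG are both negatively charged.

If a future recipe includes LDAO, first test aluminum-free recovery against a detergent-free tube, since experience with that effect varies from lab to lab.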